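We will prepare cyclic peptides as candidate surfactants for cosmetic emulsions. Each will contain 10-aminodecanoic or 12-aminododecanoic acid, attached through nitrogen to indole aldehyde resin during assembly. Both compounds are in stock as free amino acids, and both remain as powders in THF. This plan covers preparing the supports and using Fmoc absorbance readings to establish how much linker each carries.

**Preparation.** Primary batches will undergo reductive amination with 3 Å molecular sieves as the dehydrating agent. Trimethyl orthoformate is the natural choice in acid, but is expected to give only about a third of the loading in this medium.

For each 150 mg of resin (0.12 mmol), we will dissolve 20 equivalents of amino acid in 7.5 mL glacial acetic acid, then add it to the resin and 5 g of sieve beads in 5 mL anhydrous methanol. After shaking for 18 hours at 37 °C, we will decant the suspension from the sieves. Reduction will use 30 equivalents of NaBH3CN in 2.5 mL anhydrous methanol for 18 hours at room temperature, vented in a hood for hydrogen and HCN. Liquids will go to cyanide waste.

**Analysis.** Resin will be washed free of dust, protected with Fmoc-OSu/DIPEA, washed, dried and weighed. Following piperidine treatment, loading (mmol/g) will be calculated as A301 × volume (mL) × dilution / (7.8 × mg resin), using a 1 cm cell.

**Uncertainty.** Evidence for the threefold advantage is limited, so each linker will have a small orthoformate control.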